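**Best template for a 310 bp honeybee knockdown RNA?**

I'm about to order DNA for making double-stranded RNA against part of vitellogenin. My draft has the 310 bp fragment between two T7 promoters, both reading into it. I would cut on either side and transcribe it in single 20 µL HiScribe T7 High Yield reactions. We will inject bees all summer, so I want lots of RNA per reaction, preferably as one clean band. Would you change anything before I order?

Yes, turn the promoters outward and give each its own copy of the fragment. In one-tube reactions with your kit, this yields about three to seven times more double-stranded RNA (dsRNA) for targets of about 120–1,500 bp. Your draft will make duplex, but it will use far more reagent over the summer.

Order the insert in this sequence, from left to right:

1. Begin with three terminators (T7, rrnB T1, T7) oriented to stop leftward transcription.
2. Add your 310 bp fragment.
3. Add a leftward T7 promoter, a 225 bp spacer and a rightward T7 promoter. A longer spacer gains you nothing.
4. Add the fragment again in the same orientation. If you flip it, both promoters make the same strand.
5. End with three terminators oriented to stop rightward transcription.

When the plasmid arrives, check that both copies are intact. Linearize it in the backbone so that the terminators stay attached.

Use 250 fmol of template per 20 µL and incubate for two hours at 37°C. Add 2 U of TURBO DNase for 20 minutes at 37°C, trim with RNase T1, and purify. Read the absorbance at 260 nm and calculate:

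dsRNA (µg) = A260 × 46.52 × dilution factor × volume (mL).

The yield gain comes from the promoter layout, and you would also get it by letting transcription run off cut ends. The terminators help with your wish for a clean band. For targets of about 120–400 bp, they give fewer of the larger RNA species that appear above the main product. That benefit comes only after RNase T1 removes the single-stranded tails, so don't skip the trimming.

Run a native gel too, since some targets give shorter duplexes with either layout. For your season of injections, order the two-copy template with terminators.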